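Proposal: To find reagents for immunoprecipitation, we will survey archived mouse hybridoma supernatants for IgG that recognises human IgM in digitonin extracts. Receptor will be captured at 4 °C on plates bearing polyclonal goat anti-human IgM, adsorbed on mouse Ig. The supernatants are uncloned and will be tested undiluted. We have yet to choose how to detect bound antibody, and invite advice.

Review: Undefined mixtures will be placed on a surface that has binding activities of its own. Depleting such a surface's antiserum seldom removes reactivity to minor components of the adsorbent, so the detector determines whether unwanted passengers are scored.

The passenger here would be mouse IgM. Anti-human IgM can retain it even after adsorption on mouse Ig, probably through conserved μ epitopes. With anti-mouse Ig alone, a supernatant could rank highly just for containing IgM, and waste your precipitation trials.

Use protein G-HRP, which leaves IgM unreported, and specify the capture antibody as F(ab')2, since whole goat IgG binds protein G. Run anti-mouse Ig alongside so that faint IgG binders aren't lost, and isotype the hits. Validate the protein G plates with irrelevant mouse IgM, which should give background. Advance the IgG candidates whose signal disappears when extract is left out.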